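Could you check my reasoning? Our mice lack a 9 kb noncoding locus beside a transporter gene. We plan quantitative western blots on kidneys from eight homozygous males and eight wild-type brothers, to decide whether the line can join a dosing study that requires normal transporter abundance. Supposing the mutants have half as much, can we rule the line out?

Yes, though it is worth asking what else left with those 9 kb. A cut aimed at one function often takes another, and the first gets the blame. Deletions can remove termination signals on both strands while sparing unannotated promoters, sending new transcripts into neighbors, even divergent ones. One running backward through your transporter might lower its expression. Anyone claiming that the locus normally activates the transporter would therefore need strand-specific coverage across the interval in both genotypes.

That error, however, requires a claim about why the level fell. Your decision depends only on how much protein these mice have, and half is abnormal by either route. Run the blots as planned, and exclude the line if they show that drop.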